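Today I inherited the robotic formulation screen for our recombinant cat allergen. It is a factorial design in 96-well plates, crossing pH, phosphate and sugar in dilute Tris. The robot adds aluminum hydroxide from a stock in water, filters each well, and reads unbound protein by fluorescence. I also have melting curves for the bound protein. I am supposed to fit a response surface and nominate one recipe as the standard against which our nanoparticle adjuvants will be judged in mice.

My fitted surface will predict binding, but I need a standard that immunizes well. It also cannot describe a factor that nobody varied, and none of these wells received NaCl. Alum in low salt can capture nearly all the protein and still be a weak adjuvant, so the best well might give our nanoparticles an easy win.

I will calculate each finalist's ionic strength from I = ½Σcz², using ion concentrations c after the robot's additions and charges z. Sugar counts for nothing, and 10 mM Tris at pH 8 gives only about 5 mM.

Next I will run a plate with 140 mM final NaCl, starting from 5 mM Tris and 2% sucrose at pH 8. I will keep mixing and holding times uniform and check binding, epitopes and precipitation. A recipe that binds three quarters of the protein stays in contention.

The case for salt rests on little evidence, so mice should settle it. I will compare recipes with and without salt at constant aluminum and three antigen doses spaced tenfold apart, then nominate by IgG. If I get only one arm, it will contain salt.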